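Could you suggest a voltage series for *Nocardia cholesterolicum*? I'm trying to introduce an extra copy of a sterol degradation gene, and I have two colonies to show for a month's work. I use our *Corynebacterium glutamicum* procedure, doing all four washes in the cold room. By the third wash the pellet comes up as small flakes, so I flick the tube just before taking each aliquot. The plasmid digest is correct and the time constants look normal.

Move your water and 10% glycerol washes to room temperature before trying other voltages. Harvest without icing, chill only the finished suspension, and pulse promptly. Cold that suits *Corynebacterium* can aggregate this species, and cells inside those flakes probably meet little DNA and an uneven field.

Support for this is thin, so wash half a culture each way. Equalize density and final chilling, examine both microscopically, and compare colonies per microgram, corrected for the fraction plated. Repeat on fresh cultures, and adopt whichever treatment disperses and transforms better.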